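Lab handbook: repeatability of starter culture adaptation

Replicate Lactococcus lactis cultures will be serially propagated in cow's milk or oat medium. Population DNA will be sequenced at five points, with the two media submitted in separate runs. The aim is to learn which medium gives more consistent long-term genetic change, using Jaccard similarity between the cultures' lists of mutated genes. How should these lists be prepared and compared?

With five samples per culture, some mutations may appear in only one. Where these hit unshared genes, they expand the union alone and depress similarity. That can decide a comparison in Bacillus velezensis pellicles, so check for it in starters.

1. Exclude ancestral and synonymous variants and those below 5% cumulative frequency. This clears background but can leave one-time detections.
2. Prepare a complete gene list and another from mutations found in at least two samples. Include fluctuating mutations, since they also persist.
3. Calculate the gap between media in mean |A∩B| / |A∪B| for each version. Permute whole cultures for the tests, because overlapping pairs are dependent.
4. Tabulate each culture's share of transient-only genes, their recurrence and read depth. Spread both media across runs if possible, so that batch can be distinguished from medium.
5. Recalculate with high-frequency final-sample arrivals included, as they could not be seen twice.
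6. Compare gap sizes, because significance alone can mislead. A vanishing gap depended on transients, while a stable but nonsignificant one suggests less precision.

Report both versions, and call a medium more consistent only when persistent mutations support that.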